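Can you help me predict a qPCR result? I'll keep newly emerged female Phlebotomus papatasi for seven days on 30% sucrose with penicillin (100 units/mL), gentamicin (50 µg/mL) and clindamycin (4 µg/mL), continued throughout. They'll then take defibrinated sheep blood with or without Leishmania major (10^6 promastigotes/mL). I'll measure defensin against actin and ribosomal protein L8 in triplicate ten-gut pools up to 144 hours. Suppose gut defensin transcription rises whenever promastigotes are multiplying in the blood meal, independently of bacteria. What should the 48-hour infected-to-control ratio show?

At 48 hours the blood meal is normally still in the midgut, enclosed by the peritrophic matrix, and L. major promastigotes are multiplying within it. P. papatasi is its natural vector, and your dose should establish infection readily.

The antibiotics would alter the prediction only if they stopped that early growth. Penicillin has no target in Leishmania, gentamicin at 50 µg/mL is routinely tolerated in promastigote cultures, and 4 µg/mL clindamycin is unlikely to suppress them. Drugs taken in sugar also go first to the crop, reaching the midgut gradually. Depleting bacteria might affect later development into transmissible forms, but at this stage the parasites are growing on blood nutrients. You have also specified that induction does not depend on bacteria, and both groups share the antibiotics and blood feeding.

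The 48-hour infected-to-control ratio should therefore be above 1, seen as a lower defensin ΔCt in infected pools after normalisation to actin and L8. Your assumption fixes the direction of the change, but not its size.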